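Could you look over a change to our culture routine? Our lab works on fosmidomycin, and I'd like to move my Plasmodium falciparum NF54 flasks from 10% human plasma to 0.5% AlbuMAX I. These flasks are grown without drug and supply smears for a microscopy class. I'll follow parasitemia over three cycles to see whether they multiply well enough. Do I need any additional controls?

Your growth check is enough. The lipid supplement becomes a concern when you measure fosmidomycin potency, because parasites salvage lipid to offset the drug's block on isoprenoid synthesis, and different media can then give different IC50s. Your flasks receive no drug, so the parasites make their own isoprenoids and grow normally with or without salvage. You need no prenol control or delipidated arm. Keep your normal hematocrit and feeding schedule, examine the smears over the three cycles, and adopt AlbuMAX I if multiplication and morphology suit the class.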